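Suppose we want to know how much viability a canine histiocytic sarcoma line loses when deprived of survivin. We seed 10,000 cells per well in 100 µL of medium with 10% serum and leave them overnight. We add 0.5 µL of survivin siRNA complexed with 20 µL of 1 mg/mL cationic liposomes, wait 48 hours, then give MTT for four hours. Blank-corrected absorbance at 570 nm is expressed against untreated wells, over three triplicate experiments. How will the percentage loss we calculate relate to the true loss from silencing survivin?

MTT reports how much dye the cells in a well reduce, so I would get a lower signal from fewer cells or weaker metabolism, whatever the cause. The treated wells differ from the untreated ones in receiving liposomes and double-stranded RNA as well as in losing survivin. What would I see if the siRNA silenced nothing?

The lipid dose matters most here. Adding 20 µL at 1 mg/mL puts 20 µg into about 120 µL, or roughly 170 µg/mL, for 48 hours. Ordinary transfections in wells this size use very roughly 0.2 to 1 µg. Cationic lipids damage membranes and mitochondria, and a histiocytic line is likely to take up particles avidly. Serum offers some protection and formulations vary, but so little siRNA will probably leave most of the positive charge unneutralised. Even a 20% loss from delivery would make a true 30% loss read as 44%, assuming independent effects, and toxicity that large or larger is quite plausible at this dose.

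The RNA could add off-target effects or trigger innate sensing in these macrophage-lineage or dendritic-lineage cells, though I expect that to matter less than the lipid. Neither blank subtraction nor comparison with untreated wells removes either contribution. Incomplete knockdown would pull the estimate the other way, but I have no reason to expect the errors to balance.

I therefore expect the calculated percentage to overstate the loss caused by the silencing achieved, possibly greatly, and a substantial loss could appear even if survivin were dispensable. The size of the excess cannot be recovered from this design. I would titrate the lipid down until liposome-only wells stay close to untreated, then express survivin siRNA wells against a non-targeting siRNA delivered identically. Confirming knockdown and reproducing the effect with a second canine survivin sequence would justify attributing the remaining loss to survivin.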